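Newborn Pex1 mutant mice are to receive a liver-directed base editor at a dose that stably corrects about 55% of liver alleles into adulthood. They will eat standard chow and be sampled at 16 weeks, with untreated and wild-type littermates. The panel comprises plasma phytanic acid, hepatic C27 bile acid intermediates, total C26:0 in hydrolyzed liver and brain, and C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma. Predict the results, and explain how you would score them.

Model answer: Dilution of the vector in a growing liver is the obvious concern, but the correction is stated to last into adulthood.

More important is that the panel mixes substances of different origins, and sets a summed measurement beside one of its minor constituents. A repair lowers a pool only insofar as it changes what enters or leaves that pool, and a sum can look healthy while concealing a constituent that hasn't moved.

Phytanic acid comes from food and can be cleared by the liver, and the C27 intermediates are made there, so both should normalize. C26:0 is mostly made within the body, and its total should approach wild type in liver while remaining unchanged in brain. It is tempting to extend the liver prediction to C26:0-LPC, but that would forecast a rescue that doesn't appear, and cast doubt on successful editing.

C26:0-LPC should remain near untreated levels in both plasma and liver, despite sharing its fatty acid with a total that recovers. This has to be learned as a fact about the model up to 16 weeks. Remodeling, clearance and supply from uncorrected tissues are candidate explanations, but the cause is unknown.

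For each marker that separates the controls, I would report (untreated − treated) / (untreated − wild type) with a confidence interval. I predict values near one for phytanic acid, the C27 intermediates and total hepatic C26:0, and would judge efficacy on these. For brain C26:0 and both C26:0-LPC measurements, I predict values near zero.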